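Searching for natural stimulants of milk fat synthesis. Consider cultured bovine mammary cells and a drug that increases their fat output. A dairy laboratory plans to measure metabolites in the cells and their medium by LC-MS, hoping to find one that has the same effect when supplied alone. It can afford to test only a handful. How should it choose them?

Shortlist metabolites moved up or down by the drug but not by a related drug confirmed to leave fat output unchanged. Selecting only increases is unsafe: in cultured human preadipocytes, a metabolite can fall inside treated cells, rise in the medium below the usual intensity threshold, and still mimic the drug when added. For bovine cells, assume likewise that a falling metabolite remains a candidate. Search the raw medium files for each candidate's weak peaks, then titrate the drug-specific compounds first, measuring fat output and viability against vehicle and the drug.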